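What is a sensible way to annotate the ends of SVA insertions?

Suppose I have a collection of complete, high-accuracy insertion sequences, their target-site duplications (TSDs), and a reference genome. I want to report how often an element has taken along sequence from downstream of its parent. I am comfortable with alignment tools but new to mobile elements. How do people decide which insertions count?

Most people first look for at least 30 extra bases that map uniquely. That undercounts, because transductions reach down to around 9 bp and reference siblings can share longer ones.

Consider any non-SVA sequence before the downstream TSD, ignoring poly(A) and isolated substitutions. Count a short stretch if it continues a likely parent's sequence past the tail into that parent's own TSD, provided unrelated flanks rarely match as well. With multiple genomic hits, disregard probable copies, recognizable by a following poly(A) or TSDs enclosing both segment and SVA. Count the insertion if a clear origin remains.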